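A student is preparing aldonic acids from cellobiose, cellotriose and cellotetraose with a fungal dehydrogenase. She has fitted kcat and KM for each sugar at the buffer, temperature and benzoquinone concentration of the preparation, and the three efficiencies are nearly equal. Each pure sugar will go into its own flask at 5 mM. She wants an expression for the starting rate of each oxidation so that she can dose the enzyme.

A single-substrate constant describes an enzyme that has only one sugar available to it. At steady state and fixed acceptor concentration, the enzyme works at the fraction [S]/(KM + [S]) of its apparent maximum, which gives v = kcat[E][S]/(KM + [S]).

If two sugars share the enzyme, simple competition gives d[A]/d[B] = R[A]/[B], where R is the ratio of their kcat/KM values. Integration yields R = ln(1 − fA)/ln(1 − fB), with f the fraction converted. This assumes that constants measured separately carry over to a mixture. Limited evidence suggests that longer chains can be favored more than predicted, so in a mixture R should be measured by following every sugar and acid during partial conversion.

Here, however, each flask holds one pure sugar. No other chain length competes, and the derivation can stop at the first equation. She should calculate v0 = kcat[E] × 5/(KM + 5), with KM in mM, for each flask. For a chosen starting rate, the dose is [E] = v0(KM + 5)/(5kcat).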